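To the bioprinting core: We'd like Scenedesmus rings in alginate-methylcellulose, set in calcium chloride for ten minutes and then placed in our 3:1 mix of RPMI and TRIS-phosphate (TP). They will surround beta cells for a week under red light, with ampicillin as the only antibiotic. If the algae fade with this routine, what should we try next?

Penicillin/streptomycin would be the usual suspect, but you aren't using it. I'd look at the handover, where cells leave a setting bath for a medium designed mostly for another organism. Such a change can do delayed damage even when the ingredients are tolerable. If your calcium-to-RPMI step does so, you could spend weeks reformulating a perfectly usable medium.

After strontium crosslinking, Scenedesmus can die over days when moved directly into that blend. Five minutes in its own medium first prevents this, for unknown reasons, while a quick rinse barely helps. Calcium is untested, so let us split a batch three ways: direct transfer, soaked, and kept in TP. Compare photosynthetic yield on days one, four and seven. If the handover is responsible and the remedy carries over, soaked rings should approach the TP controls. For that group, we'll drain the calcium, immediately cover the rings with TP for five minutes, and then add your mix in its place.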